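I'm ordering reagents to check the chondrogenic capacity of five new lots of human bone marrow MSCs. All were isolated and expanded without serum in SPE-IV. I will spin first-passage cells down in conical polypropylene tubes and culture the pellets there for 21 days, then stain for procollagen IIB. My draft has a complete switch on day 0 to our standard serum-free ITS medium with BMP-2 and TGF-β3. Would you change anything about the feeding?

Go ahead with the complete switch to your standard medium. Withdrawing all the expansion medium is a concern when marrow MSCs grown without serum are dispersed in agarose. In that format they can die within about ten days, and 5% SPE-IV is included throughout induction to keep them alive. Your cells will spend all three weeks as pellets, which survive and differentiate without the supplement.

Put the same number of cells in each tube, with replicate tubes for every lot. Wash off the expansion medium, resuspend in induction medium and centrifuge. Let the pellets consolidate undisturbed, with the caps loosened for gas exchange. Feed all five lots on your normal schedule, taking care not to aspirate the pellets, and use the same batches of growth factors so that the lots can be compared fairly.

Harvest on day 21 and stain as planned. Procollagen IIB is a good choice because that isoform is specific to cartilage. For this order, you need only enough SPE-IV to cover expansion.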